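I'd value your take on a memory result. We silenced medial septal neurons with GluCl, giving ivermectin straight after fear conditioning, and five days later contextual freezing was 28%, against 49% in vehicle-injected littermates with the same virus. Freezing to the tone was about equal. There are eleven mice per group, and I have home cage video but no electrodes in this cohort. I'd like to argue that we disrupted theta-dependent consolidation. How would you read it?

I'd read it as a selective deficit in contextual fear that fits disrupted septohippocampal function, but it doesn't yet establish consolidation or a role for theta. Dosing after training leaves acquisition untouched, and equal tone freezing argues against a general loss of fear or ability to freeze, provided it wasn't at ceiling.

The main difficulty is timing. Ivermectin silencing takes hours to develop and days to wear off, so you may have missed early consolidation and still been affecting retrieval on day five. Only one group received ivermectin, so a drug effect is also open. Check your dose, because 10 mg/kg i.p. can by itself reduce NREM and REM, and sleep loss after training can weaken contextual fear while sparing cued fear. As for theta, you haven't measured it, and septal silencing can also change hippocampal acetylcholine and sleep.

For now, score the home cage video blind, counting immobility of 40 seconds or more as probable sleep. That will reveal gross sleep loss, sedation or hyperactivity in the two days after dosing and around the test day, though it can't tell you about REM or theta. Check histology and freezing before the tone as well. Retesting at two to three weeks is cheap, and recovery to control levels would suggest impaired retrieval, although extinction from the first test complicates it.

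Next time, I'd cross GluCl or control virus with ivermectin or vehicle, using about twelve to fifteen mice per group, and test at two weeks. Start at 5 mg/kg, checking that it silences your cells and spares sleep in controls. Add a group dosed several days after training, with the same interval from dose to test if possible, to check that the timing matters. Give a subset hippocampal electrodes plus EEG and EMG, so you can see when theta falls and confirm that it recovers before testing. The more direct test of theta is optogenetic inhibition of septal GABA neurons during REM after training, which reduces theta and impairs contextual memory.

With this cohort, I'd write that "ivermectin given after training to mice expressing GluCl in the medial septum reduced contextual but not cued freezing", and keep theta for the discussion.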